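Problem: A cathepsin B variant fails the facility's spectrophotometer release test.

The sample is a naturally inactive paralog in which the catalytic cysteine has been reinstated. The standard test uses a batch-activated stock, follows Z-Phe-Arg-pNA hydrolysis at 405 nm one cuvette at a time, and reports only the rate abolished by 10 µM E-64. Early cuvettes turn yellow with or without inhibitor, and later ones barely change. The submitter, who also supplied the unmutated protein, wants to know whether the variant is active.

Reporting "inactive, with contaminating protease" could misclassify a working enzyme. The test subtracts away any activity that survives E-64, yet a repaired paralog retains other substitutions and may be poorly inhibited. Self-digestion can meanwhile deplete the stock between cuvettes. Retest with fresh activations and let the unmutated protein decide the matter.

1. Inspect an alignment before switching reagents. Z-Arg-Arg substrates may fail without Glu245, and CA-074 may fail if His110, His111 or Asp224 has changed.

2. Prepare variant and parent in the same way. Add a substrate blank, a pepsin-only mock, unprocessed zymogen and an ordinary cathepsin B.

3. Find the activity peak using immobilized pepsin at pH 4 and room temperature, sampling every minute at first. Stagger activations so that every cuvette receives enzyme of the same age. Stop with 10 µM pepstatin A, spin out the beads, and measure immediately.

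4. Record initial absorbance slopes in citrate-phosphate buffer with 2 mM DTT. Scan pH through at least 5 to 6.5 and vary the enzyme amount, since absorbance is less sensitive than fluorescence.

5. Characterize E-64 and CA-074 over 0.01–100 µM. Hold inhibitor and vehicle samples for the same fifteen minutes, then calculate the remaining fraction as (inhibitor rate − blank rate)/(vehicle rate − blank rate).

6. Pass the variant if hydrolysis repeats and rises with processing and concentration while parent and mock match the blank. Confirm by digesting a protein in pepstatin, and check by gel that the parent survived processing. Similar hydrolysis by the parent does point to contamination.

Do not use DCG-04 as a tiebreaker, because an active variant may go unlabeled. An independent preparation is the better check on a suspect batch. This advice rests on narrow evidence, and some restored paralogs may titrate normally in step 5. Keep the standard release test for ordinary cysteine cathepsins.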